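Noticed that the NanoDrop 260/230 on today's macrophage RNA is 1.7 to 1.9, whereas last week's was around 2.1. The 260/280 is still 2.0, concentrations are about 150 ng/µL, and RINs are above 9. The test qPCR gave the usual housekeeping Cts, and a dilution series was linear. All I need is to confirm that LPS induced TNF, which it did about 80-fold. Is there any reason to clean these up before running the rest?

No, go ahead and run the rest as they are. A 260/230 of 1.7 to 1.9 is fine for RT-qPCR, and your usual housekeeping Cts and linear dilution series are better evidence against meaningful inhibition than any absorbance ratio. The RNA is intact, and an 80-fold TNF induction is more than six cycles, far beyond anything this small difference would plausibly explain.

The dip is most likely a trace of guanidine salt from the lysis or wash buffer. Guanidine thiocyanate absorbs strongly near 230 nm, so it lowers the ratio at concentrations well below those that affect the enzymes. A cleanup would cost you time and some RNA without changing your conclusion.

Use the same RNA input and reverse transcription conditions as in your test, with your usual no-RT and no-template controls. If one sample's housekeeping Ct comes up more than a cycle or so later than comparable samples, rerun its cDNA at a further 1:5 dilution. You should see a shift of about 2.3 cycles. A clearly smaller shift suggests inhibition, and using the diluted cDNA will usually deal with it.

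If you use columns and want the ratio back up next time, add an extra ethanol-based wash and do the dry spin in a fresh collection tube, keeping the column tip clear of the flow-through.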